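Can you remove something that was hardly there? People try when they knock down the chromatin enzyme NSD1 in HepG2 cells, a liver cancer line with almost none of its RNA. Whatever changes follow are probably noise or off-target effects, but they can end up listed as the enzyme's targets.

Or take Vibrio fischeri, made easier to handle by deleting a biofilm gene. A regulator can look like a repressor there while doing next to nothing to that promoter in intact bacteria. We don't know the mechanism, but again the finding belongs to the background.

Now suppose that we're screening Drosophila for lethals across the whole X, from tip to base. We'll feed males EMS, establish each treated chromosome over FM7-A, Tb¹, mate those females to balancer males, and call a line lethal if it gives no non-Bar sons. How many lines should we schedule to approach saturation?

Before calculating, notice that we've treated our standard stock as a blank, so anything it supplies will be read as the biology under study. HepG2 is missing a function, whereas our balancer donates spare ones. It can rescue mutant sons, making essential genes look dispensable, and adding lines won't reliably recover them.

That's because FM7-A is an X;4 translocation. Some 25–30 X-tip genes and the rDNA ride on an unmarked fourth. Every balancer father needs that chromosome, and can pass it to non-Bar sons, covering lethals in those genes. So schedule the screen with an independently kept FM7c stock. If you must use FM7-A, leave the tip out of your saturation estimate and screen it separately with FM7c.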